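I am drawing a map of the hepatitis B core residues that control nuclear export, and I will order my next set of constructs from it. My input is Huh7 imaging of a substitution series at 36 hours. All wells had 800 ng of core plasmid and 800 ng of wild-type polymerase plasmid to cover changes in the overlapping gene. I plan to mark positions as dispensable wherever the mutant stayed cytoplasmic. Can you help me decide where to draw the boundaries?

Those images cannot yet show that a position is dispensable. Generous polymerase favors cytoplasmic core, so a partial export defect could look normal at 1:1 and leave your mapped region too narrow.

Repeat the series with a polymerase-to-core mass ratio under 1:5, meaning that polymerase makes up less than a sixth of the DNA. For your 1,600 ng, use 200 ng with 1,400 ng of core plasmid. Add parallel wells in which empty vector replaces polymerase. Nobody has a published dose-response curve behind this limit, so test a few smaller amounts on a nuclear mutant and go lower if the dose matters.

Establish where wild type sits across several doses and times, since it can be nuclear while levels are still low. Then compare mutants at one dose and time with one antibody, and blot for similar expression. Count roughly 500 positive cells per coded sample in each of three experiments.

Draw provisional boundaries around positions whose shifts agree in direction across conditions. Accept a cytoplasmic call only when it holds without added polymerase.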